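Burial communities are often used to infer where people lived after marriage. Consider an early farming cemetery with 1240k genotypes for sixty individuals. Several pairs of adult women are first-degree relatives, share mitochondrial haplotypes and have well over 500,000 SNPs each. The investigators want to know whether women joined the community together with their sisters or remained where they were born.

The usual approach counts sister pairs from lcMLkin's estimate of k0, the genome fraction without shared descent, but overestimation can place a mother and daughter in the sibling cluster even at high coverage. A daughter who stayed home may then be read as an incoming sister. No general error rate is established, so verify each pair before interpreting residence.

First, apply ancIBD after separate GLIMPSE imputation, and graph the number and combined length of segments exceeding 12 cM. Mothers and daughters share almost the full autosomal length in few segments. Sisters share about three quarters in more.

Second, trace pseudo-haploid mismatch across each chromosome. Relative to the site's unrelated mean, b, mothers and daughters remain around 0.75b, while sisters alternate among long tracts at 0.5b, 0.75b and b. Expand 1 Mb windows until the error, sqrt(p(1−p)/n) for rate p over n SNPs, is much smaller than 0.25b.

Classify pairs where both analyses agree, whatever k0 suggests, and review other relatives and runs of homozygosity. For unresolved pairs, report whether the residence conclusion survives both readings.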